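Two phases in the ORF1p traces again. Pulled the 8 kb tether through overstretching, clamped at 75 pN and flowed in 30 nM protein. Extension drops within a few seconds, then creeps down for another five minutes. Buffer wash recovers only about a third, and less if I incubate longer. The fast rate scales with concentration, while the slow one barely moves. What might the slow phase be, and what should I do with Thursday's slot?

My best bet is ORF1p oligomerising on the DNA after binding, which fits both the concentration-independent rate and the growing resistance to washing. Alternatively, leftover duplex slowly peels at 75 pN and protein traps the new ssDNA. Protein might also couple the slack strand to the taut one, so they share the load and each stretches less. Suspect that if your total drop is near 0.05 nm per base (0.4 µm), though partial coupling gives less.

On Thursday, remove the second strand first. With a tether attached by both ends of one strand, peel in low salt, confirm that the plateau has gone, and repeat in your usual buffer at 30 nM and 75 pN. If the creep disappears, suspect melting or coupling, which oligomers could still influence.

Then wash after 15, 60 and 300 seconds, using three fresh tethers each. Oligomerisation predicts that the wash-resistant fraction grows at the slow rate. Include a protein-free trace for drift.

If your construct can't lose its strand, compare 75 with 85 pN, where peeling should accelerate and compaction should slow. That won't exclude coupling, so don't read the amplitudes as compaction.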